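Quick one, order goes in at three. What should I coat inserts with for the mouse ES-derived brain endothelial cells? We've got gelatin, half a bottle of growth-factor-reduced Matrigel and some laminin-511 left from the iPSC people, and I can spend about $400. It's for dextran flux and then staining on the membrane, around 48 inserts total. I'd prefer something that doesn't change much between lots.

Order collagen IV and plasma fibronectin, the usual coating for brain endothelial cells on inserts. One lot of each will cover the whole study, which takes care of lot variation. Get at least 2 mg of collagen IV and 1 mg of fibronectin, which should be around your budget, depending on the supplier.

- Mix them at 100 µg/mL collagen IV and 50 µg/mL fibronectin. Use 100 µL per 6.5 mm insert or 250 µL per 12 mm insert, so you need 12 mL at most.
- Coat for at least four hours at 37°C, or overnight, and aspirate just before seeding. If attachment is patchy, try the 400 and 100 µg/mL mix used in iPSC protocols.
- Use your laminin-511 only if the order falls through, at about 1 µg/cm², and don't let it dry. Assuming it's recombinant, it is the most consistent between lots, but these cells can form a much looser barrier on it. That may vary by line, so check attachment and resistance on two inserts first.

I'd skip the Matrigel, which varies between lots and can hinder dextran diffusion if it gels, and keep the gelatin for routine culture. Coat your cell-free blanks too, so the flux correction is valid. These cells take about a week to tighten, so feed daily and run the dextran once resistance plateaus, usually 5 to 10 days after seeding. If you're also ordering inserts, choose clear 0.4 µm PET, which is much easier to image than translucent membrane.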